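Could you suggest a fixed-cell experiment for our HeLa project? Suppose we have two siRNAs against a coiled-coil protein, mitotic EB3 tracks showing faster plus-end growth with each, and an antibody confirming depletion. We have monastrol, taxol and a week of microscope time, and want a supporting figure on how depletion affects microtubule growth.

Monoasters would suit, though they report growth only indirectly. An outcome that can arise from opposite defects misleads when it alone must decide between them. For reasons unknown, losing an assembly promoter can also give taxol-rescued asymmetry. Other labs' findings are mixed, so direction needs an independent check.

Your EB3 tracks are that check. They measure plus-end speed in mitosis, leaving the asters only a supporting job.

Go ahead as usual. Give control and depleted cells 70 µM monastrol for three hours, with and without 2 nM taxol, and score asymmetry. If it rises and taxol rescues it, present that beside the speeds as support for faster growth after depletion.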